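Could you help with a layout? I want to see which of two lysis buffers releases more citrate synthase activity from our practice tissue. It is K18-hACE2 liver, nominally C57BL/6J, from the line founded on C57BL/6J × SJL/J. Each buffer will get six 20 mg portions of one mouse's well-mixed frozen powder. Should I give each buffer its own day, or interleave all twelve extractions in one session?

A mitochondrial assay in this line does bring Nnt to mind. These mice can carry the intact gene despite their C57BL/6J label, probably owing to their hybrid origin, and yours may well be a carrier. Unrecorded genotypes can distort a comparison when they fall unevenly between its groups.

Your groups, however, are portions of the same liver. Whatever its genotype, both buffers receive it, so it cannot account for a difference between them.

Interleave the extractions, which keeps day-to-day variation out of the comparison, and read them on one plate. Since you are neither comparing animals nor claiming that this one lacks NNT, go ahead without genotyping it.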